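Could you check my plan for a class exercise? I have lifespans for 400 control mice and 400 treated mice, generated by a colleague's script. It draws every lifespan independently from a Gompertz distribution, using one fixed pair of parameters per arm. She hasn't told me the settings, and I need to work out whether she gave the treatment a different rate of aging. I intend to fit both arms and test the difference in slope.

Go ahead with that test. With living animals, cohort conditions can shift a benefit between slope and baseline, so one cohort's intervals cannot justify classifying a treatment. Your script has fixed parameters and the very model you are fitting, leaving only sampling error, which ordinary intervals cover.

Using flexsurv, run `flexsurvreg(Surv(t, event) ~ arm, anc = list(shape = ~arm), data = d, dist = "gompertz")`. Read the arm effect on shape. If its 95% interval excludes zero, infer that she changed the slope. Otherwise, report which differences remain plausible.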